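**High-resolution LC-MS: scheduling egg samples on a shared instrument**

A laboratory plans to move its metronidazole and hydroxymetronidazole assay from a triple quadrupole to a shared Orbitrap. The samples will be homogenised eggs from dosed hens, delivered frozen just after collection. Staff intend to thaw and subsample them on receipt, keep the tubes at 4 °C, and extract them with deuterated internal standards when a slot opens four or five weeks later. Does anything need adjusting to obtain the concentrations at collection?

Change the storage. Both compounds disappear from refrigerated homogenate, whichever instrument measures them. A month at 4 °C typically takes more than half of the metronidazole and about three quarters of the metabolite, and three months takes nearly all of both. A few micrograms per kilogram can become undetectable within a month.

The run itself may look faultless. Deuterated standards added at extraction cannot account for anything lost earlier, and better sensitivity measures only the remainder.

**For incoming samples**

1. Put the homogenate at −20 °C on receipt. If it must be subsampled, freeze the portions promptly.
2. Book the instrument within a month of collection. Both compounds are stable in the freezer for that long, whereas three months costs roughly 15% of the drug and 20% of the metabolite.
3. Extract on the day of thawing. Brief chilling that day is reasonable.

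**If some refrigerated delay is unavoidable**

1. Using your normal handling, separately prepare several unspiked homogenates with low but clearly quantifiable residues.
2. Assay both compounds in triplicate.
3. Hold aliquots at 4 °C and −20 °C for your longest delay, then reassay against fresh standards.
4. Accept that delay and handling if all match their starting values within assay variation.
5. If any refrigerated batch falls, freeze on arrival. If frozen aliquots also fall, check the assay and shorten storage.

This comparison reveals a loss without explaining it. The egg's own chemistry and spoilage microbes from mixing are both unproven possibilities, and freezing is appropriate for either.

**For tubes already refrigerated for weeks**

1. Freeze what remains.
2. Do not scale results up by an average loss, which is unreliable for an individual sample.
3. Report the storage history, with positives as minimum values and negatives as inconclusive.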